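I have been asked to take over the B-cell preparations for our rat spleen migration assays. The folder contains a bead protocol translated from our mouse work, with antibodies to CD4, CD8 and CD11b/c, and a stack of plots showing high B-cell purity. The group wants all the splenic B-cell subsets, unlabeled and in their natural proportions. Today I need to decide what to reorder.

These are rats, so I cannot assume that B cells lack CD4. Most of their marginal zone B cells have it, close to half at T-cell brightness. Our beads would probably pull out half or more of that subset and leave follicular cells alone, which those purity plots would never show.

I will order anti-CD3 in place of anti-CD4. Since the loss is only predicted from staining, I will also count both subsets before and after separation and check that similar fractions come through.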